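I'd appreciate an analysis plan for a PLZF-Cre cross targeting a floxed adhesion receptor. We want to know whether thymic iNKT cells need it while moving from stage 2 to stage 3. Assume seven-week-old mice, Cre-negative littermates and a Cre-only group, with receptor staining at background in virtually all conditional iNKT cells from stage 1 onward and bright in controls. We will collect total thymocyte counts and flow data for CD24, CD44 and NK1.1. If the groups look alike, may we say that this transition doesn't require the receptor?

Yes, you can analyze this as an ordinary knockout for that transition. A normal result misleads when the protein is still present during the step being tested. That happens with Il2rb, which PLZF-Cre deletes late and incompletely, leaving some CD122 and normal iNKT populations despite a severe germline phenotype. In your case, virtually all cells have lost the receptor by stage 1, so they enter and leave stage 2 without it. Proceed as follows.

1. Decide how large a change in stage 3 numbers would matter biologically, and choose group sizes that can detect it given your colony's usual variation. Match the groups for age, sex and genetic background.

2. Process all three genotypes together on each harvest day, and count the viable cells in each thymus.

3. Gate live single cells that bind both loaded CD1d tetramer and anti-TCRβ, using unloaded tetramer to help place the gate.

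4. Among CD24-low cells, define stage 1 as CD44-low and NK1.1-negative, stage 2 as CD44-high and NK1.1-negative, and stage 3 as CD44-high and NK1.1-positive.

5. Multiply each stage's fraction of live thymocytes by the total viable count to obtain absolute numbers. Also calculate the ratio of stage 3 to stage 2 for every animal.

6. Compare conditional mice with each control group, treating the mouse as the replicate and reporting differences with confidence intervals. The Cre-only group accounts for any effect of the driver.

If stage 3 numbers and the ratio fall clearly against both controls, conclude that the receptor helps to generate or maintain stage 3 cells. If the groups agree closely enough to exclude the change you specified, report that the receptor is dispensable for this transition in unchallenged mice.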